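A materials scientist buying fucoidan naturally expects the jar to hold that seaweed polysaccharide. Commercial powders vary widely, however, and some contain none that can be detected. Even these can show a believable molecular weight and carbohydrate infrared bands, so their properties are reported as fucoidan's.

In general, a shared name doesn't make products equivalent, and repeating measurements on one product cannot reveal its peculiarities.

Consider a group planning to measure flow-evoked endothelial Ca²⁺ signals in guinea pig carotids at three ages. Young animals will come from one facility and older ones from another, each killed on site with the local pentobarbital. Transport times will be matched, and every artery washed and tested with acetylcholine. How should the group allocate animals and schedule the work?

The two facilities' bottles, like two suppliers' powders, are being treated as one substance, with acetylcholine providing the same false comfort as a plausible molecular weight. If either product suppresses signalling, a difference between brands will appear as an effect of age. More animals would only make the error more convincing.

This is a suspicion in guinea pigs, but it has a basis in rat carotids. There, Pentoject nearly extinguishes the flow response despite washing, Euthatal does not, and the silenced cells still respond to acetylcholine. Unlike the fucoidan problem, it cannot be resolved by confirming chemical identity, since both products contain pentobarbital.

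The group should draw all three ages from each facility it uses, schedule rising CO₂ throughout and interleave the ages across imaging days. If injection is unavoidable, it should choose one product and allocate the first few animals to comparing it with CO₂, using flow without agonist. Group sizes should be set only after that pilot, and the comparison repeated if the product changes.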